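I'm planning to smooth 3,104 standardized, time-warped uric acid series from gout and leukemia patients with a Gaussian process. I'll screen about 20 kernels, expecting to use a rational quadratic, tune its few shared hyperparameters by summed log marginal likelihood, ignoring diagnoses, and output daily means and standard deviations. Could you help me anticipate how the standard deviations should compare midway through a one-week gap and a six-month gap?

Once your shared hyperparameters are fixed, the posterior standard deviation depends on when measurements were taken, and their values no longer enter. Your midpoints are about 3.5 and 90 days from the nearest observation, a 26-fold difference, but the kernel sees warped time. If your warp took the cube root of each interval, for example, the gaps would be about 1.9 and 5.6 units wide, only threefold apart. That narrows the contrast, but preserves the order as long as longer gaps remain longer.

For a rough illustration, take that warp, a signal variance of 1, a noise variance of 0.1, and a rational quadratic with shape parameter 1 and length scale 2. Using just the two flanking observations, the midpoint standard deviations are about 0.3 for the week and 0.8 for six months. Measurement noise keeps the first above zero, while the second cannot exceed the prior standard deviation of 1. The kernel's long tail makes the approach to that ceiling gradual.

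A different tuning criterion could give different settings, so it is worth seeing how much that matters. Halving the length scale gives roughly 0.6 and 0.95, while doubling it gives roughly 0.25 and 0.45. To erase the contrast, correlation would have to vanish within a few days or remain almost perfect for months. Neither is plausible for uric acid, which has both persistent patient baselines and treatment-driven swings, and 3,104 series should constrain a few parameters well. Marginal likelihood is a sensible choice.

Expect a clearly larger standard deviation midway through the six-month gap, plausibly around two to three times the one-week value given similar surrounding sampling, with the exact ratio set by your warp and fit. The band should swell modestly across the week and broadly across six months, heading towards the prior standard deviation before narrowing at the next measurement.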